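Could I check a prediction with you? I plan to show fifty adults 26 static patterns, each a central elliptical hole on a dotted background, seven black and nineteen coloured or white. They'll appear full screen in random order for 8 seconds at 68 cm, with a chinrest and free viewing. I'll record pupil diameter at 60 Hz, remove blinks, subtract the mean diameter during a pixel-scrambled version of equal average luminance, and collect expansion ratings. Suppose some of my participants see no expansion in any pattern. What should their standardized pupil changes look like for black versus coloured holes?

The tempting prediction is that people who see no expansion will show no pupil change, because the scrambled baseline has the same average luminance. If that prediction failed with the luminance match intact, the place to look would be where the light falls on the retina. Scrambling preserves the screen average but spreads the hole's dark or bright pixels across the display. The pupil weights central vision more heavily, and observers are likely to look mostly at the hole, even with free viewing.

Looking at a black hole therefore darkens the central retina relative to baseline, while looking at a white or brighter coloured hole brightens it. Saturated colour can add a transient constriction of its own. To matter, these responses need only rival the effect of the illusion. A high-contrast region several degrees wide, viewed for eight seconds, could shift diameter by roughly tenths of a millimetre, which is ample. Wandering gaze would weaken this response but is unlikely to abolish it.

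Standardization also affects the reading. If scores are calculated within each participant, they are centred on an average dominated by the nineteen coloured or white patterns. Black trials could then score positively even without absolute dilation, so changes in millimetres should be retained. This moves the zero point but does not reverse the difference.

Participants who see no expansion should still show positive changes for black holes and smaller or negative changes for coloured and white holes, with the strongest constriction generally for the brightest centres. Their contrast may be weaker than that of other participants, but it should not be flat, and it would not demonstrate an unconscious illusion. Isolating the illusion requires non-expanding control patterns matched for central luminance and colour, controlled or recorded gaze, and a test of whether expansion ratings predict additional pupil change for the same pattern.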